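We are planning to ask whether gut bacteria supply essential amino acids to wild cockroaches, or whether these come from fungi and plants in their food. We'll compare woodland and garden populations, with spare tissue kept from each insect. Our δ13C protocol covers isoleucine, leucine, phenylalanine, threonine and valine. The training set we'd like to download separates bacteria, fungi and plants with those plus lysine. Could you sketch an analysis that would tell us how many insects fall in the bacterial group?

A quick count could credit bacteria with amino acids that came from fungi or plants. The training set's separation was established with lysine, and your classifier will label every insect whether or not that separation survives on five amino acids. Which one is missing matters. One phytoplankton library keeps its groups apart without lysine, yet confuses diatoms with prasinophytes without isoleucine. Lysine could matter much more for your sources than for those algae.

Begin with the training data alone. Make a six-acid version and a version without lysine, and in each subtract every sample's own mean over the amino acids retained. Run cross-validated linear discriminant analysis on both. Concentrate on the bacteria–fungi and bacteria–plant errors, in both directions, since a respectable total can hide the very confusion that would distort your count.

If both pairs remain distinct, centre the insects over the same five and count the assignments. If either overlaps, measure lysine in the spare tissue and use all six. Failing that, drop the bacterial count and compare woodland with garden insects, one centred amino acid at a time.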